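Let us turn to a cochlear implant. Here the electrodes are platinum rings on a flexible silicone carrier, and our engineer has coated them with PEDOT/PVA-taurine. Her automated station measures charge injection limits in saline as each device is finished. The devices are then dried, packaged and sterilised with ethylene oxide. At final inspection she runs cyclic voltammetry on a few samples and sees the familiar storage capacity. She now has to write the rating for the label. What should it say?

A rating copied from the production station would probably overstate what those rings can deliver. You should expect this coating's injection limit to fall with drying and ethylene oxide. Her final inspection could easily miss that, because a slow sweep gives the material seconds to exchange charge, whereas a cochlear pulse allows only tens of microseconds.

So she needs to put finished, aerated devices back into buffered saline, let them rehydrate completely and pulse them again. She keeps the same charge-balanced biphasic waveform and phase width. On each trace she reads the voltage where the cathodic phase ends and takes away the instantaneous access step. She raises the amplitude until what remains is −0.6 V against silver/silver chloride. That amplitude, multiplied by phase width and divided by the ring's exposed geometric area, is the basis of her rating. It is a saline rating, and polarisation must still be checked in the cochlea.

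How much will she lose? The evidence is too scant to say, and the mechanism is unproven. She finds out by following the same devices through processing, alongside some that are only dried and rewetted.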